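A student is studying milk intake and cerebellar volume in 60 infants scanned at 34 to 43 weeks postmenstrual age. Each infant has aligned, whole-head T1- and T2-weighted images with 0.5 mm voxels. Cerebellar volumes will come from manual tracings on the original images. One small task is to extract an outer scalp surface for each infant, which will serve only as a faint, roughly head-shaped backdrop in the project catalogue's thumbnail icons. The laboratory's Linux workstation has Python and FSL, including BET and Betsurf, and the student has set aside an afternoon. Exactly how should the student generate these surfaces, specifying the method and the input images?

I should work out how much accuracy an icon can show. An infant head is around 100 mm across, so at perhaps 100 pixels each pixel covers a millimetre or more. An error of two or three millimetres will barely register in a faint backdrop, and it cannot reach the cerebellar volumes, which are traced separately. Time is scarcer than precision, since four hours across 60 infants leaves four minutes each, including writing the script.

Betsurf is tempting because both contrasts are available and it produces a scalp mesh. However, its usual pipeline depends on brain extraction and registration to an adult template, and these heads are small, with thin skulls and immature contrast. Imperfect skull boundaries wouldn't bother me, but failed registrations would cost time. At 0.5 mm there are also eight times as many voxels as at 1 mm, and even several minutes per infant would consume the afternoon.

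All I need is the boundary between head and air, which survives whatever myelination is doing. On T1, subcutaneous fat helps outline it, and T2 adds little. Dark skull could leave internal gaps, but closing and filling deal with those. Detached padding disappears when I keep the largest component, and a little neck or a flattened ear is harmless. At 2 mm, each volume has under a million voxels and should process in seconds.

I would use only the whole-head T1 images, in one Python script. Resample copies to 2 mm, smooth with a one-voxel Gaussian, threshold at about 10% of the 99th-percentile intensity, apply binary closing, fill holes and keep the largest component. Pad with zeros, run marching cubes and apply the image affine. Glance over one contact sheet of all 60 thumbnails. I am confident this will be good enough.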